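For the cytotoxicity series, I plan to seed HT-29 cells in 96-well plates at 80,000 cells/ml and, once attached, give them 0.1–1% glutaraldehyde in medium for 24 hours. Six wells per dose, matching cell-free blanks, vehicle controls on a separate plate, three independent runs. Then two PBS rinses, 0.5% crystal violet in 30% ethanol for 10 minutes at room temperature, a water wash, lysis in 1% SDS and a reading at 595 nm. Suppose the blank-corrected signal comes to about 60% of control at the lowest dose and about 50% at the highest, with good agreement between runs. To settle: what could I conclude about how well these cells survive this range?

Glutaraldehyde at 0.1–1% is a fixative. This is roughly 10–100 mM, a range used to preserve cells for microscopy. Crystal violet stains attached material whether it is alive or dead, and it reports survival only when dead cells detach and wash away. Here they will be cross-linked to the plate and remain through every rinse.

Amino acids and serum in the medium will consume some of the aldehyde, especially at the lowest dose, but are very unlikely to bring it down to a level that cells tolerate for 24 hours. I would expect essentially complete killing throughout the range.

The numbers fit that explanation. HT-29 cells double in roughly a day, so wells fixed at dosing would hold about half as much material as controls that kept growing. A signal of 50–60% that barely moves over a tenfold dose range is just what that would produce. The small difference between doses could come from faster fixation or altered dye binding. Cell-free blanks cannot correct for retained dead cells, and agreement between runs only shows that the effect is reproducible. Keeping controls on a separate plate sensibly protects them from vapour, but does not address this.

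These readings therefore cannot be reported as 50–60% survival, and they give no IC50 or evidence of a resistant subpopulation. They most likely measure the biomass present when treatment began.

To measure survival, wash out the glutaraldehyde and use an ATP or resazurin assay, with a killed-cell control, then check for regrowth over several days in fresh medium. A plate fixed and stained at the time of dosing should read close to the treated wells if this explanation is right. Extend the dilution series down to about 0.0001%, or roughly 10 μM, since the transition from living to dead cells probably lies well below the present lowest dose.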